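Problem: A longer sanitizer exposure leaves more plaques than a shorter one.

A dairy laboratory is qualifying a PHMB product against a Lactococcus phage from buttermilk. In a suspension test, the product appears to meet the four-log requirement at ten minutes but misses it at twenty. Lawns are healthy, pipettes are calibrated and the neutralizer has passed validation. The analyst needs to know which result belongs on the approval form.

Possible cause: PHMB can clump phages that remain infectious. A whole clump registers as one plaque, so groups of 100 would look like 99% kill, and counts can recover when groups separate. The neutralizer control cannot detect this, because it involves no contact between phage and active product.

Action: Enter neither result yet. Retest as follows, giving most attention to steps 5 and 6.

1. Prepare at least 10⁷ PFU/mL with 1% whey. Test several concentrations, including the label dose, and a water control, in three independent trials.
2. Collect samples before adding product and 2, 10, 20 and 30 minutes afterward. Dilute them 50-fold in neutralizer at once, keeping mixing and holding times constant.
3. Plate an unbroken tenfold series that runs past the first dilution you expect to be blank.
4. Work out a titer for every dilution: PFU/mL = plaques × 50 ÷ (mL plated × dilution).
5. Compare dilutions. Of N plaques on two adjacent, equally plated dilutions, about N/11 belong on the weaker, with standard deviation 0.29√N.
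6. Compare times. No increase should exceed the scatter of the water control.
7. If both comparisons hold, record log₁₀(control titer ÷ treated titer) as a reduction in PFU. Stable clumps remain possible.
8. If either keeps failing, record that inactivation cannot be quantified and aggregation is suspected. Do not average or select plates. State minimum survival as the highest well-supported titer at or after the required contact time. If this exceeds one ten-thousandth of the control, the product misses four logs.
9. Before claiming kill, seek electron microscopy of treated and untreated phage. Clusters of whole particles point to aggregation, while empty heads and broken or detached tails show destruction. An unchanged protein gel decides nothing.
10. Repeat with several isolates before approval, since relatives can differ by several logs.

Limits: Support for this explanation is narrow and qualitative, and there is no validated dispersal treatment or correction factor. Erratic counts alone do not prove clumping.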